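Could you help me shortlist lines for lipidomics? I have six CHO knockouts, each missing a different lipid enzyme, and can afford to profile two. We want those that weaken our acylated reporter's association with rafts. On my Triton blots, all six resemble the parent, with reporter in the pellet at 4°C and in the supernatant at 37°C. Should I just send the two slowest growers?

Hold the shipment, because those blots cannot rank your lines. Even loosely held reporter may pellet at 4°C, while 37°C releases it regardless. First find the temperature at which the parent's reporter just starts dissolving. Test a range around 20°C, since evidence for that particular value is slim. Then extract every line at your chosen temperature for exactly 10 minutes, using at least three independent cultures each. Calculate background-subtracted pellet/soluble ratios, and send the two knockouts that fall furthest and most consistently below the parent. Lipidomics can then explore the cause.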